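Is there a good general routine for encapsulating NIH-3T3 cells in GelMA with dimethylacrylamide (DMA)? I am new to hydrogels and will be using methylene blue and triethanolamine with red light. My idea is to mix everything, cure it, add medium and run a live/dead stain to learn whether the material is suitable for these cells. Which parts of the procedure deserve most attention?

Best answer: Do the light exposure at 4 °C, for about ten minutes at 625 nm. More cells survive that way than at room temperature, roughly twice the fraction by day two if the ink contains 4% DMA. The monomer itself is lethal to them, so use little of it. A workable mix is 4% GelMA with 2% DMA.

Rehearse without cells and make sure the gel withstands an hour at 37 °C, because chilled GelMA can look solid before the slower cure has done its job. Keep the chilling period the same each time and compare stiffness with room-temperature gels, as some recipes come out stiffer after cooling.

For the real run, have cold moulds and medium waiting, and cure directly after adding cells. Setting leaves most DMA unreacted, so I suggest ten minutes at 4 °C in 3 mL of medium per 50 µL gel, an easy precaution whose separate value is unknown. Then warm the gels in fresh medium.

An immediate stain overlooks cells that will die later, so judge your material on days one and seven.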